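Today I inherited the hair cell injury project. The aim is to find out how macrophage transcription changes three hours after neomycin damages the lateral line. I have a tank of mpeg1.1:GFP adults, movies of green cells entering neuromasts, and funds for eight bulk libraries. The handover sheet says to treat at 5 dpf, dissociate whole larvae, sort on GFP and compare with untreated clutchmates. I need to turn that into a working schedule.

Macrophages are only one of the cell types that express *mpeg1.1* in a five-day larva. My sort would also catch metaphocytes, dendritic-like cells, NK-like cells and neutrophils. Their GFP is real, so gating out autofluorescence or rerunning the sample cannot establish identity. The movies don't settle it either, since cells visiting neuromasts may be less mixed than those from an entire fish.

Would a small admixture matter? I would measure (1 − f)M + fC, with f the contaminant RNA share and M and C the macrophage and contaminant levels. Supposing f = 0.1 and C = 50M, I get 5.9M. A change in f after neomycin could easily pass for a response. Most of my effort therefore belongs before sequencing.

1. I'll cross to a red *mfap4* line, adding a third color for neutrophils if available. I won't use *irg1/acod1*, as I could lose roughly half the responders.
2. I'll dissociate with cold trypsin on ice, including 1 µM actinomycin D in the digest and washes to curb handling-induced transcription.
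3. I'll bring nontransgenic, single-color and fluorescence-minus-one controls for each reporter.
4. I'll take live, non-autofluorescent singlets, reject labeled neutrophils and keep red-and-green cells.
5. That gate is only a reasoned guess until I compare double-positive, GFP-only and total GFP cells by qPCR. I want the double positives depleted of *cldnh/epcam* (metaphocytes), *eomesa/gata3* (NK-like), *mpx/lyz* (neutrophils), *rbp4/col1a2* (an unidentified population) and *flt3/spock3* (dendritic-like). The last group worries me most, as it may share *mfap4*.
6. I'll count residual contaminants in situ, search the GFP-only fraction for missed macrophage subsets, and then freeze the gates.
7. I'll inspect the final libraries for several markers of one population climbing together.

These identities rest on markers, and I must measure contamination in our own preparation. If no second reporter holds up, I'll request single-cell sequencing and sum macrophage counts by replicate, or call the samples mpeg1.1-positive cells.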